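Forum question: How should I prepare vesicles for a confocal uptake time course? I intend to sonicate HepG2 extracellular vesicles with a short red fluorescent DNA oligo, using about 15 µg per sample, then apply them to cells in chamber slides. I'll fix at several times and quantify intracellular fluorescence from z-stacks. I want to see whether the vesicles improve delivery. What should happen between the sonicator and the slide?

Best answer: Put the entire sonicated mixture on the cells, and control for the free oligo it contains.

It is tempting to ultracentrifuge first for cleaner images. With a HepG2 prep that small, however, one spin after loading eliminates nearly all the oligo signal detectable on vesicle-capture beads. The vesicles may be poorly recovered, or loosely attached oligo may come off. Either way, the loss happens in the tube, so using a microscope won't avoid it, and dark cells could mislead you into dismissing the vesicles.

Divide the total oligo added by the final chamber volume to get its concentration. For example, 0.6 nmol in 300 µL is 2 µM. At every time point, include a chamber with free oligo at that same concentration. Wash and fix both alike, image with identical settings, and compare intracellular intensity per cell. Only the excess over free oligo counts as a benefit from the vesicles.

Ultracentrifuging to isolate the vesicles beforehand is fine. After loading, leave it out unless you have shown that your signal survives it.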